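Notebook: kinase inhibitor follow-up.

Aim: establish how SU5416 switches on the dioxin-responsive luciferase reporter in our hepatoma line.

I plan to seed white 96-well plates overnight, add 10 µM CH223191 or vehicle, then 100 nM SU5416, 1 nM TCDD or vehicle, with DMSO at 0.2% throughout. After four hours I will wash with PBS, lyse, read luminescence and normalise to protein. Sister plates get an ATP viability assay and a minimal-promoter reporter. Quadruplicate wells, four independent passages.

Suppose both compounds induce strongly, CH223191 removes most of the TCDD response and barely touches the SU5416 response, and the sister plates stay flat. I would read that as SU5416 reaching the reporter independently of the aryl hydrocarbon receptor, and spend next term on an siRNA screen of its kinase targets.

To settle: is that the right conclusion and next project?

Your inference depends on CH223191 blocking the aryl hydrocarbon receptor whichever ligand is driving it, so that assumption deserves a closer look than the assay mechanics.

The usual reporter artefacts seem unlikely. Four hours is short for serious toxicity, and a flat ATP assay would support that. Stabilisation of luciferase or a general rise in transcription should also appear with the minimal promoter, provided it drives the same enzyme. SU5416 is coloured, but at 100 nM and after a wash it should absorb very little light. DMSO is matched throughout.

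The antagonist is harder to trust. CH223191 is ligand-selective: it blocks TCDD and related halogenated aromatics well, but can be much weaker against agonists from other structural classes. Your TCDD wells therefore show that it entered the cells and opposed TCDD, without showing that the receptor was unavailable to SU5416. Because the antagonism is competitive, a potent agonist at a single, possibly saturating, dose could also escape despite a hundredfold excess of blocker. Every control would behave perfectly in either case.

That is a serious possibility here, although results differ between labs on whether SU5416 escapes CH223191. SU5416 is a flat, aromatic indolinone and is itself a recognised agonist of this receptor. Strong, rapid induction through dioxin response elements, with no effect on a minimal promoter, is just what direct binding predicts. Moreover, 100 nM is low for inhibiting many of its kinase targets in cells. A screen could consume the term and return only kinases that modulate ordinary receptor signalling.

I would not draw that conclusion or commit to the screen yet, as I think there is a high risk that the response is receptor-dependent. Make one change: repeat the treatments in AHR-knockout cells alongside the parental line, using loss of the TCDD response to confirm that the receptor is functionally absent. I am fairly confident that SU5416 induction will disappear too. If it persists, you will have good grounds for pursuing another route, including the kinases.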